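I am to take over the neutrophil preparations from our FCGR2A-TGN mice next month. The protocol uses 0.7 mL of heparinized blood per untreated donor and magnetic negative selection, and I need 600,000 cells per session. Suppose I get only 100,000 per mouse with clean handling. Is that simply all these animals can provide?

Answering yes could waste mice. Platelet-depleted donors of this strain can yield double or triple, on thin evidence. Perhaps selection discards platelet-coated neutrophils, or perhaps depletion raises circulating numbers.

I'll count Ly6G-positive cells and their CD41-positive share before and after selection. If aggregates are common, I'll try about 2 µg/g of anti-GPIbα intravenously the day before bleeding, verify over 90% depletion by CD41, and watch for bleeding, shock and thrombosis. I'll keep the treatment if yield beats isotype-treated controls without changing activation or our readout.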